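A molecular biologist would naturally assume that plenty of isopropanol drives any short DNA strand onto magnetic beads. Yet at around 40%, most strands shorter than 40 nucleotides go out with the liquid, while much longer ones bind well. What I take from this is that capture methods can discriminate sharply between close relatives, leaving a product depleted in one of them.

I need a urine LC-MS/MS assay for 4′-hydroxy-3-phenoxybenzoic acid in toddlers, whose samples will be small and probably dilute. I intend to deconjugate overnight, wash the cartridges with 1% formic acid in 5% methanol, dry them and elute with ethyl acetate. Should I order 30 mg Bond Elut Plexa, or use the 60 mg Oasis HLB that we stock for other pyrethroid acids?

The argument for our stock rests on family resemblance, which is unsafe when a small molecular difference can decide what gets collected. Our existing acids are my long strands, and the new one could be the short strand. If so, exposed children would be reported as nondetects.

The beads cannot tell me which cartridge wins. It is simply a known fact that, with these solvents, HLB returns about a tenth of this phenolic acid and Plexa practically all of it. HLB may bind it too strongly, whereas short DNA binds too weakly, so encouraging more binding is no obvious cure.

I'll order Plexa and elute with 1 mL. Since the evidence is narrow, I'll run HLB alongside it on our urine pool, each with blanks and three spikes before and three after extraction. The before/after area ratios must be in hand before I choose validation spike levels. I'll repeat this for every added analyte, because a polar neutral such as 5-hydroxy-imidacloprid reverses the ranking.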